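If an antibody detects the protein LRRK2 in human immune cells and binds the mouse version equally well, you would expect it to stain mouse cells. Yet normal mice can look just like knockouts by flow cytometry, probably because they have less protein. Swapping antibodies may achieve nothing, whereas extra gene copies make the signal visible.

Notice what happened to the comparison. A difference of degree crossed a detection limit and came out as yes versus no. Any method established on a generous signal can do that. Now let us change fields.

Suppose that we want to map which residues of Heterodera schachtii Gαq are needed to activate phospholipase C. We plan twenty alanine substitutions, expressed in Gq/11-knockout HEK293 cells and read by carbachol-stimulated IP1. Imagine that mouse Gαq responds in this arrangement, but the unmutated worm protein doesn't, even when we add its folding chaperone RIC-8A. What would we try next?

We have again taken our conditions from the species that signals easily. Mouse Gαq now stands where the human cells stood, and the worm protein may be working beneath our detection limit. We could abandon a sound construct, and a useful chaperone with it.

You might remove the chaperone and try more M3 receptor. But here the comparison with LRRK2 runs out, because boosting one component can fail. Nematode Gαq can require both additions simultaneously, perhaps because poor folding and weak coupling are each enough to conceal it.

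So keep 2 µg RIC-8A and add 0.6 µg M3, with 3 µg Gαq per 10 cm dish. This hasn't held in every laboratory, so test it against the single additions and matched controls lacking Gαq. Require a dose-dependent response in three transfections before making any mutants.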